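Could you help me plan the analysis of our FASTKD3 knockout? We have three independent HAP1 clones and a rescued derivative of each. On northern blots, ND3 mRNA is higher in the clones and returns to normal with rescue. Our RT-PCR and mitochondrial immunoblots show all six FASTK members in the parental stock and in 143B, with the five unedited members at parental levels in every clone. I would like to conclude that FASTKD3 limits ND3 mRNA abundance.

Go ahead with the usual single-knockout interpretation. It can mislead when the parent already lacks a family member, or when editing lowers or raises a relative. HAP1 can lack FASTKD2, for example, although laboratories differ and each should check its own stock. Your measurements settle both questions, since all six members were present and the other five stayed level. Normalize ND3 to your loading control, compare parent, clones and rescues across independent cultures, and report that FASTKD3 limits ND3 mRNA abundance in these cells. You need no additional cell line.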